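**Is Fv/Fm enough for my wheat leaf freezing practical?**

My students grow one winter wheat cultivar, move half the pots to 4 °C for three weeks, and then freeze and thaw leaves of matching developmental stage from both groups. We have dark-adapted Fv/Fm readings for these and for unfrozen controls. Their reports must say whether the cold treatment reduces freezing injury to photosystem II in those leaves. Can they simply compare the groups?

**Best answer:** Yes. Chamber hardening becomes a concern when leaf fluorescence is used to rank wheat lines for winter survival. That job calls for undamaged leaves gathered after weeks of natural frost, and a check that trapping, electron transport and reaction-center density all correlate negatively with dissipation.

Your question concerns photosystem II in the very leaves you measured, so nothing is being extrapolated to survival. Express each frozen sample's Fv/Fm relative to its unfrozen control, and compare treatments with pots as replicates. A smaller decline means less injury.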